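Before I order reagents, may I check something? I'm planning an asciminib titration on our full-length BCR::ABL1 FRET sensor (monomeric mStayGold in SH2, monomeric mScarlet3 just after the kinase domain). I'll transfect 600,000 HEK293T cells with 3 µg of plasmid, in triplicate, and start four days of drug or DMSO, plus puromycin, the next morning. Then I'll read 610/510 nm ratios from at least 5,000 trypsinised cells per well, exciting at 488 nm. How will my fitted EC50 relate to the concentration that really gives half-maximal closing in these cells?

Asciminib binds the myristoyl pocket and favours SH2 docking against the kinase C-lobe, which should change the separation of your fluorophores. Each cell's signal then reflects its mixture of open and closed sensors.

Could transfer between neighbouring sensors distort that? FRET needs distances below about 10 nm, and even at 10 µM, dispersed molecules are roughly 50 nm apart. BCR's coiled coil does form oligomers, whichever fluorescent proteins you use, but it lies many hundreds of residues from your labels. More to the point, moving the midpoint would require a signal with its own dose dependence. Constant transfer within an oligomer adds baseline, and any change caused by closing follows the same drug binding. That would alter the size of the response while leaving its midpoint essentially where it was.

Donor bleed-through and direct acceptor excitation at 488 nm likewise mainly affect the baseline and span. A ratio is slightly nonlinear in the closed fraction because the donor dims, but 10–20% dimming would shift the midpoint only about 1.1- to 1.25-fold.

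So your fitted EC50 should be a good estimate of the applied concentration giving half-maximal closing in these cells after four days. Go ahead and order. Use around ten threefold dilutions covering both plateaus, keep DMSO constant, and fit a four-parameter curve to each replicate's median ratios from live, single, sensor-positive cells.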